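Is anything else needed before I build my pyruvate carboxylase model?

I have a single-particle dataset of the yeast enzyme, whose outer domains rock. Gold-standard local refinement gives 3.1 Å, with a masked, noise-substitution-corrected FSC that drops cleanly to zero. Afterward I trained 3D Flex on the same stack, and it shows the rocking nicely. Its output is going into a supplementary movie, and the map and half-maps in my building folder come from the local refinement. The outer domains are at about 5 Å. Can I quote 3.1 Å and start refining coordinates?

Yes, go ahead. What matters is where your half-maps came from.

A clean masked curve can mislead when both halves were reconstructed through one learned deformation model. That shared model may introduce correlated noise, and a tight mask can hide the part lying in the solvent. With such a map, a suspicious unmasked curve would restrict you to coarse fitting of mobile regions.

Your building map, however, comes from a conventional refinement with independent halves. You ran 3D Flex afterward, and nothing from it fed back into that reconstruction. It cannot have affected your FSC, so you need no extra control or two-map building scheme. The ordinary workflow applies.

1. Quote 3.1 Å as the global resolution, using the 0.143 crossing of the corrected curve. Noise substitution accounts for correlation introduced by the mask, which is the appropriate correction here.

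2. Sharpen and filter the map according to local resolution, since the global figure does not describe the rocking domains.

3. Dock a known or predicted structure and rebuild the core, placing side chains where the density supports them.

4. Fit the outer domains as rigid bodies, then allow modest adjustment under secondary-structure and reference restraints. At about 5 Å you can position helices, but you should not claim specific side-chain contacts.

5. Refine the whole model against the local refinement map, using data to the reported resolution.

6. Check geometry and clashes, inspect the fit in each domain, and calculate the model-map FSC.

7. Deposit the map, both unfiltered half-maps, the mask and the coordinates, along with the standard FSC plot. Say in the movie legend that the motion came from 3D Flex.

You would only need to revisit this if you later decided to build into a 3D Flex reconstruction.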